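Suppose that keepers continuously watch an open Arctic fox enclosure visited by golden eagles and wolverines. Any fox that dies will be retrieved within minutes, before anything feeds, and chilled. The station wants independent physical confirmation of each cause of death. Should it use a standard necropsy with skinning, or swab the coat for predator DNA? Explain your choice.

Model answer: Choose the necropsy. Diagnosis from injuries becomes unreliable when something removes them before examination. In eaten foxes this hides eagle kills, and feeding eagles also sever ribs. Feathers in the mouth, probably from biting the attacker, may then be the only clue left.

That problem requires feeding, and these bodies are collected before any occurs. Their wounds can show injury during life, whereas DNA on the coat shows only contact.

Skin the head, neck and forequarters as usual, concentrating on the nape and shoulders even if the skull is intact. Distinguish talon punctures from paired canine marks with crushing, and assign eagle predation where talon wounds show hemorrhage.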